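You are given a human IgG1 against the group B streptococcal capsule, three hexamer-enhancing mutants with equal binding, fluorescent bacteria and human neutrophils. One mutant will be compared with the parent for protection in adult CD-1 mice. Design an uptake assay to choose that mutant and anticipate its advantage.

Model answer: The assay must stand in for an animal that contributes part of the mechanism. If that contribution is borrowed from another species, differences between candidates may be misjudged, since each may suit one host better than another.

The contribution here is complement. With pneumococci, a wild-type IgG1 that is nearly inactive in human serum can drive uptake in mouse serum and protect mice, probably because of the complement source. For group B streptococci this is only a suspicion, but a wholly human screen could overstate the mutant's lead.

To find out, titrate all four antibodies twofold from 8 µg/mL in CD-1 serum and, separately, in IgG/IgM-depleted human serum. Start both at 2.5%, which suffices for pneumococcal uptake by human neutrophils, and increase it only if a positive control barely exceeds background. Give each serum heat-inactivated controls (56°C, 30 minutes). Within each, divide the parent's concentration by the mutant's at equal uptake. Select from the mouse curves, and expect a smaller benefit if that ratio falls.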